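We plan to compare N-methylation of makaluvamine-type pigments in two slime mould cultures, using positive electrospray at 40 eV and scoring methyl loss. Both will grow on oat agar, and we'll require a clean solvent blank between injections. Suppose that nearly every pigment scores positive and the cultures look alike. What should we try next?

Carryover is the obvious suspect when samples look alike, but clean blanks would dispose of it.

Consider instead that your test energizes a molecule and expects only one kind of change. Other parts may react too, erasing distinctions that existed beforehand. Chemists coupling amino esters with heat and base can get mixed stereoisomers from pure ones, probably because protons come off and return. If your collisions generate methyl from the pigment skeleton, unmethylated compounds would score positive and could hide a real difference.

Methyl-free sponge pyrroloiminoquinones can lose •CH₃ and CH₄, apparently by rearranging their core, so these losses don't establish N-methylation. Suspect the same of your pigments, and check your settings with methyl-free makaluvamine I and N-methyl makaluvamine A. Then rescore within each class, requiring a reference match or an extra CH₂ (14.0157 Da) in both precursor and core fragments. Compare the cultures on those putative assignments, leaving loss-only features unassigned.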